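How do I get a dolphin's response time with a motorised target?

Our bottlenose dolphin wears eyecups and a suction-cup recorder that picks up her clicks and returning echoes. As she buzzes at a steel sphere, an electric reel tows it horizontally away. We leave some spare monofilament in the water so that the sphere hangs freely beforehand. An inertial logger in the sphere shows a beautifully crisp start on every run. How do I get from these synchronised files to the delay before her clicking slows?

Set each run's zero at the moment the sphere's range, as seen in her own echoes, stops falling and starts rising. Your crisp start probably marks the reel tightening the line and swivelling the sphere, which hardly changes what she hears. That can take around 100 ms, enough to double a latency of similar length. Integrating the logger's acceleration is unreliable because swivelling shifts gravity between its axes.

1. Make an echogram. Filter the audio to her click band, compute the Hilbert envelope, and extract a stretch after each click. Draw these in decibels as columns at their click times, each one inter-click interval wide. Convert delay using range = sound speed × delay / 2.

2. Retain runs where the sphere outpaces her and draws a sharp V. Discard slow or hidden turns, and speed up the reel if they are common.

3. Mark the tip of the V as zero. About 10 ms precision is achievable by eye, and being one buzz click off hardly matters.

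4. Get tow strength from the logger by removing gravity and taking root-mean-square acceleration for 500 ms from the first transient. Stronger tows tend to bring large responses earlier, so say that your result applies to fast escapes.

5. In 50 ms bins from −500 to +500 ms, find the fraction of interval changes that are increases. Build a chance distribution from 1,000 random pairings of runs, imposing one run's delay from buzz start to zero on the other's buzz. Report the first bin after zero that beats chance.

Don't just subtract 100 ms, since your reel will have its own lead. Measure it and verify that echo strength and slope barely change meanwhile, because that is your only evidence that she misses it. The tip occurs once the sphere matches her speed, so it can make her look too quick. With rounded tips, or responses at or before zero, also give latency from the first bend in the trace.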